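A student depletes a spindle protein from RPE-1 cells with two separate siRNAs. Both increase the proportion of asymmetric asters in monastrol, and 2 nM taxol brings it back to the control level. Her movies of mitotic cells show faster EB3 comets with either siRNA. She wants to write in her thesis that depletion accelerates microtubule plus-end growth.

**1. When would these aster counts be a poor basis for her statement?**

They would fall short if they were her only evidence of direction. Asymmetry that taxol corrects can follow the loss of an assembly promoter as well as the loss of a restraining factor. Alone, it shows involvement in spindle microtubule dynamics, and a second siRNA only supports specificity.

**2. Does that difficulty affect her conclusion?

It does not, because she has measured plus-end speed directly in mitotic cells. The comets establish that growth is faster without any assumption about aster shape. She can interpret the asters in the usual way, as supporting evidence, and needs no regrowth or purified-protein experiments for this claim.

**3. What should she write and show?**

She should state that depletion accelerates mitotic plus-end growth, presenting comet speeds first and aster counts with and without taxol second. Laboratories report mixed findings on how aster shape relates to speed, so she should check their agreement in her cells by plotting both for each siRNA.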